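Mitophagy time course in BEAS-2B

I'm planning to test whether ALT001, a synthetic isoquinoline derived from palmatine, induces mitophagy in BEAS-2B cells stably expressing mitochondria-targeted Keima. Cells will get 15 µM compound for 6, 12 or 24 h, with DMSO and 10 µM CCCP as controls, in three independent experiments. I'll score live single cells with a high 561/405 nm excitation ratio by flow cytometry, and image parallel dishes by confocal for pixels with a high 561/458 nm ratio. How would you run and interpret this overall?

Your readout depends on how far Keima's pH shifts, so consider first whether ALT001 could acidify it without lysosomal delivery. With a pKa near 6.5, Keima is roughly 5% protonated in the matrix at pH 7.8, 17% if depolarisation brings it to cytosolic pH 7.2, and over 95% in lysosomes. Mimicking delivery would need a sustained matrix pH near 6 or below, which is implausible in live cells, and 15 µM compound is tiny against tens of millimolar cellular buffering. Depolarisation gives a modest, network-wide shift within minutes, whereas mitophagy builds separate puncta over hours.

Palmatine relatives can also fluoresce under violet or blue light. That would mostly add to your denominators and understate mitophagy, and it matters only if it approaches the Keima signal. This is unlikely with a bright reporter read near 620 nm, and treated parental cells will show its size.

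I would run it as planned, staggering additions so that everything is read together. Fix the gate and pixel threshold using DMSO, exclude dead cells, and analyse promptly in neutral medium. Keima resists lysosomal proteases, so the signal accumulates, and the percentage of positive cells may plateau by 24 h. Report the median ratio too. Bafilomycin A1 at about 100 nM should suppress a lysosomal signal.

A time-dependent rise in high-ratio cells, matched by discrete high-ratio puncta, means that ALT001 induces mitophagy. Expect CCCP to respond over hours, with its strength depending on Parkin levels, and read the curves as cumulative delivery to lysosomes.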